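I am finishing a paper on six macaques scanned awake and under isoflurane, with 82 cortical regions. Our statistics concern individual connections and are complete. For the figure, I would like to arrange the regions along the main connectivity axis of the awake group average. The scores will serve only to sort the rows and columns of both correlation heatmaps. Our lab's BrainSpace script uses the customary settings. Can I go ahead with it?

Your scores only supply a sorting order, taken from a single matrix. The customary settings become a concern when gradient range, the maximum minus the minimum, is compared between brain states on a coarse atlas. In that setting they can miss a contraction, which justifies planned runs across kernels and densities. You are comparing no ranges, and stretching or shrinking an axis leaves its order intact. Go ahead with your script.

1. Load the awake group-average matrix. Confirm that it has no missing values and that its region labels match those of the isoflurane matrix.
2. Fit a diffusion map embedding with the normalized angle kernel, sparsity 0.9 and alpha 0.5. This retains the strongest 10% of each row. Fix the random seed so that the figure can be regenerated.
3. Display the first gradient on the cortex as an ordinary quality check. Look for an anatomically sensible pattern, and make sure that its extremes are not simply regions with poor signal.
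4. Decide which end should come first. The sign of a gradient is arbitrary, so you may flip it for readability.
5. Sort the regions by score, and apply that one ordering to the rows and columns of both matrices. Each cell will then refer to the same pair of regions in both panels.
6. Plot the original, unthresholded correlations on a shared colour scale. The thresholding was needed only to obtain the order.
7. State in the legend that regions are ordered by the awake principal gradient, and give the settings.

Another kernel might rearrange some regions, but it could not alter any plotted correlation or any of your completed tests. Your conclusions about isoflurane rest on those tests, so one standard run is enough for this figure.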